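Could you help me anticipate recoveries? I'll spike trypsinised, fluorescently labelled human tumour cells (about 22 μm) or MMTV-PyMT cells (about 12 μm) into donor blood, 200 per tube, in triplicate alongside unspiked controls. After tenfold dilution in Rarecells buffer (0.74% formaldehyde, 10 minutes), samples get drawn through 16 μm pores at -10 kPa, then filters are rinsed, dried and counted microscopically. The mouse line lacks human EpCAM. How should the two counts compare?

Expect a much higher count for the human line. Most of its 200 cells should be recovered, while probably only a small minority of the PyMT cells will remain on the filter.

The 22 μm human cells are wider than your 16 μm pores, and formaldehyde stiffens them against being squeezed through. Could fixation also save the mouse cells? It would help if they had to deform to pass, but a 12 μm cell already has about 4 μm to spare. The loss will therefore affect the bulk of that population. Those you do find will mostly be clumps, unusually large cells or cells stuck between pores, so they will not represent the line well. The lack of human EpCAM is irrelevant because capture is by size and you are counting a preloaded label. Unspiked controls should be essentially zero.

To recover both lines, use pores of about 8 μm, which should retain most fixed 12 μm cells.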